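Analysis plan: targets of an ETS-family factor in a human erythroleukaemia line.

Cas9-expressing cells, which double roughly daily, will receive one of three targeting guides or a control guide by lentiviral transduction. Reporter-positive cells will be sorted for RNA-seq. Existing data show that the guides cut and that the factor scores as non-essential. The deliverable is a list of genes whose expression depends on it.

The primary harvest will be on day 4 after transduction, with controls collected alongside. Waiting a week for fuller editing could erase the response, even in sorted cells, through compensation or overgrowth by cells retaining function. A non-essential score does not exclude this. Because such fading is not seen consistently across laboratories, the analyst must also examine harvests from days 2, 3, 5 and 7. Final targets will come from the earliest day on which the guides give a reproducible signature. If only late libraries succeed, a null result will be reported as inconclusive.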